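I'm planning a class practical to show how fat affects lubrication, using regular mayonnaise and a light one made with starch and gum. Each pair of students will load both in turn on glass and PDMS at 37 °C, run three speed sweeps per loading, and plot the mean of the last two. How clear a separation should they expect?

Your mean assumes that early and late readings are interchangeable. When only one portion of the data carries a difference, a summary built on the remainder misses it. Immunologists meet this when a few very sensitive T cells barely shift a culture's half-maximal dose, which reflects the majority.

Your telling portion is sweep 1, where regular mayonnaise lubricates best. Thickened products can lose proportionally more friction as they are worked, so expect little separation afterwards. Students may decide that fat hardly matters.

Each sweep measures a new state of the sample, so have them keep all three. Standardise the load at 1 N and the rest before each sweep at five minutes. Then average matching sweep numbers across the class's fresh loadings and draw three panels, looking for the clearest gap in the first, at roughly 0.05–30 mm/s.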